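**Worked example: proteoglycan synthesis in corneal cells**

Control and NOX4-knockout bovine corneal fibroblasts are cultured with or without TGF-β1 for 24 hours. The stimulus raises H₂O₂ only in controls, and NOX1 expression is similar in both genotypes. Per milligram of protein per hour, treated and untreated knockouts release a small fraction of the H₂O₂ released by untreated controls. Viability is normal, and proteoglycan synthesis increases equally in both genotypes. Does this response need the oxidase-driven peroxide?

Most people would read the preserved response as showing that the peroxide is dispensable, and here that is right. The reading fails when a knockout loses its induced rise but has a higher baseline, which NOX1 can sustain at constant expression while p22phox increases. That situation calls for subunit measurements and transient NOX1 silencing. Here, absolute output is far below the control baseline, so nothing has replaced it. Report that induction persists despite suppressed H₂O₂ production. Because laboratories differ on when compensation occurs, check absolute rates in each new line.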